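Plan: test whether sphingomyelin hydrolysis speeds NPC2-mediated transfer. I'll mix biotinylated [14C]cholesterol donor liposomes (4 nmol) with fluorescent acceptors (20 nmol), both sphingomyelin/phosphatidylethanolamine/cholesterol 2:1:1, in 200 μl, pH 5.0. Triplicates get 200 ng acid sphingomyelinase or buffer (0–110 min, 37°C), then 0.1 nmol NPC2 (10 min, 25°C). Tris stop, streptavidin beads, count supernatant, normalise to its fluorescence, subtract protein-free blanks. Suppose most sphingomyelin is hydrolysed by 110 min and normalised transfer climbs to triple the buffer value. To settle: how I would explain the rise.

Sphingomyelin retains cholesterol tightly, whereas ceramide displaces it, so hydrolysis should also accelerate spontaneous transfer. Donors and acceptors are together for up to 110 minutes at 37°C before just 10 minutes with NPC2 at 25°C. Protein-free blanks retain their sphingomyelin and miss this contribution. An extra spontaneous rate averaging roughly a fifth of the baseline NPC2 rate would suffice to triple the result, which is plausible.

Hydrolysis also removes the main bilayer-forming lipid. The remaining ceramide, phosphatidylethanolamine and cholesterol strongly favour aggregation and fusion. Fused particles should carry biotin and be captured, so fusion need not directly add supernatant counts. However, losing acceptors shrinks the fluorescence denominator and magnifies any uncaptured donor material, while ceramide domains may alter fluorophore brightness. Raw counts and detergent-solubilised fluorescence would expose this.

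The rise therefore cannot yet be explained as faster NPC2-mediated transfer, and probably includes NPC2-independent movement. Run sphingomyelinase without NPC2 at every time point, subtract it, and compare that NPC2-dependent increment with the buffer equivalent. Only a larger increment with preserved acceptor recovery supports easier cholesterol extraction by NPC2. If recovery collapses, use early digestion times or liposomes made with modest, defined ceramide substitutions.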